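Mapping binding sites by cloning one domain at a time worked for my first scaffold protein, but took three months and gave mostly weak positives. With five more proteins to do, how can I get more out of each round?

Stop cloning fragments individually and make them in parallel by gap repair in yeast, testing them as a mating array.

1. Choose boundaries from AlphaFold models, and include the linkers. Weak positives often come from clipped domains or sites that span two, so design 10 to 15 overlapping pieces per protein, including tandem domains, end truncations and full length. An intact domain can also retain an element that suppresses binding, so for any protein with spectrin-like tandem calponin homology (CH) domains, add matched pieces starting just before and just after the first CH2 helix. This cut can strengthen binding in β-spectrins, but is only a hedge elsewhere.
2. Amplify them with a proofreading polymerase and 30 to 40 bases of vector homology, then co-transform each with linearised prey vector. Include a vector-only control to measure background.
3. Mate the preys in 96-well format against every partner and empty bait, select diploids, and pin onto -His plates with 0, 1, 3 and 10 mM 3-AT to rank the signals.
4. Sequence the informative clones, blot the negatives that define a boundary, and retest weak hits in the opposite orientation.
5. Confirm each site by deleting or mutating it in the full-length protein.

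Once the primers arrive, a round covering all five should take roughly three to four weeks.

For very large or disordered proteins, screen a random fragment library instead, since the overlap among positives defines the site. If the partners bind short motifs, peptide arrays are more direct. Either way, test the full-length pairs first to set priorities, though a negative may only mean that the site is masked.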